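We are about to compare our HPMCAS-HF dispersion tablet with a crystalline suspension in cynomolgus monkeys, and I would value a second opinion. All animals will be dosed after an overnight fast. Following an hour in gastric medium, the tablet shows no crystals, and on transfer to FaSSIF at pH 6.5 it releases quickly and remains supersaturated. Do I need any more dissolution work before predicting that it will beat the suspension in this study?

Proceed with the study and keep your prediction. Extra testing matters when this polymer is given to fed monkeys, whose slow stomach emptying and intestinal pH as low as 5.0–5.5 can leave drug crystallizing in an undissolved matrix. Standard fed medium at pH 5.8 can miss the resulting risk of low, late exposure. Your animals are fasted, however, so that meal-related problem does not apply. Gastric medium followed by FaSSIF is the appropriate test, and sustained supersaturation there is a reasonable basis for expecting the tablet to outperform the suspension.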